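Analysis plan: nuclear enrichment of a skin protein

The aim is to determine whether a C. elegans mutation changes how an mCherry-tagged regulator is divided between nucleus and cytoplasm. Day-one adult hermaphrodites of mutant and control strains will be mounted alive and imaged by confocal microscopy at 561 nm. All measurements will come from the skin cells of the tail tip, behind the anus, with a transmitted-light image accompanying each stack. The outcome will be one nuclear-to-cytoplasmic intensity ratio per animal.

Choice of preparation. Autofluorescent gut granules contaminate reporter measurements where the region of interest overlaps the intestine. For that situation, brief fixation in 95°C water is useful: in day-one adult C. elegans hermaphrodites it removes most visible gut autofluorescence under 488 and 561 nm light. Because heat dims or redistributes some fusions, each reporter, and any intensity ratio, must then be validated against live worms.

The intestine ends ahead of the anus, so the cells measured here lie entirely beyond it. Gut granules do not enter the outlined regions, and fixation offers no benefit. The study will use living animals without a fixed comparison group.

Acquisition. Both strains will be raised at the same temperature on the same batch of plates. Worms will be immobilized in 3 mM levamisole and placed on grooved 10% agar pads under coverslips sealed with beeswax. Each session will include both genotypes in alternating order. Laser power, gain, pinhole and section spacing will be held constant, at values that avoid saturation.

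Measurement. An analyst unaware of genotype will find the tail-tip nuclei in transmitted light and select the central section of each. Mean red intensity will be recorded within the nucleus, in adjacent cytoplasm and in an empty area beside the tail. The ratio will be calculated as (nucleus − background) / (cytoplasm − background), then averaged across nuclei within each animal.

Exclusions. Stacks with movement, saturated pixels or a damaged tail will be removed before the genotypes are revealed, and the number removed will be reported.

Comparison. The animal will be the unit of analysis. Log-transformed ratios will be compared between genotypes, with session as a blocking factor, and the fold difference will be given with its 95% confidence interval. Data collection will proceed directly in live worms.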